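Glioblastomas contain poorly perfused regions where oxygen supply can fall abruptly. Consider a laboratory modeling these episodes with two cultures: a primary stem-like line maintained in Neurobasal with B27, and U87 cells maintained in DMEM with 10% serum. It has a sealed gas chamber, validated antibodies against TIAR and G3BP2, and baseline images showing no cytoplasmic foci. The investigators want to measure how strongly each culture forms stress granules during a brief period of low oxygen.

The outcome can be decided by the medium before the chamber is closed. Sodium pyruvate can prevent hypoxic granule formation, and it is present at about 0.23 mM in Neurobasal, 0.5 mM in DMEM/F12 and 1 mM in many versions of DMEM. Cells left in these media may appear unresponsive, although a majority might form granules without pyruvate. Its antioxidant activity is a possible but unproven explanation. Deoxygenating the medium or omitting the antioxidants from B27 does not remove it.

Accordingly, grow the cultures normally, then rinse and transfer them to pyruvate-free, high-glucose DMEM with glutamine about one hour before exposure. Keep the stem-like cells serum-free, while U87 can retain 10% serum. Introduce any drug or vehicle at this point, and handle normoxic controls the same way.

Just before sealing the chamber, draw off half the medium to lessen dissolved oxygen. Flush for ten minutes to bring oxygen below 1%. Nitrogen is adequate, but including 5% CO2 stabilizes pH. Start with a total of one hour for the primary cells and two for U87, reflushing at the midpoint. Fix immediately on opening, because granules disperse within 15–30 minutes of reoxygenation. To follow dispersal, fix additional coverslips across two hours of recovery.

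Score only cytoplasmic foci that contain both markers. Examine about ten fields and at least 100 cells per condition, in triplicate, and state both the percentage of positive cells and the granules per positive cell.

The pyruvate effect rests on little evidence and may not apply to chronic hypoxia or other stresses. Pilot each line in growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate restored, under both hypoxia and normoxia. Restoration separates pyruvate's effect from that of withdrawing supplements, and a dilution series establishes the inhibitory concentration. Use the briefest exposure that produces a clear response while normoxic cells remain negative. When behavior in growth medium is itself the question, retain that condition and state its pyruvate content.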